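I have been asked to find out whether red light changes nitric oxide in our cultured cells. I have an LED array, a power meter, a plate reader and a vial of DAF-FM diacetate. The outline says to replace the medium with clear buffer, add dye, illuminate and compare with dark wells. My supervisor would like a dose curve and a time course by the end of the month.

The words "clear buffer" need settling first. Removing medium lowers background, but it also takes away the cells' food, and whatever I put back may decide the answer. With pyruvate I would expect light to add around 15%. With nothing, I could see no effect, and with succinate I could lose about a fifth. A dose curve in bare saline might be flat for reasons unrelated to dose.

1. My default will be Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate, held at 37°C during exposure. I cannot assume glucose or arginine would do the same job.

2. My first plate will carry pyruvate, no substrate and any other fuel we want, each with its own foil-covered shams. I will start at 635 nm and 0.8 mW/cm² for 60 minutes, giving 2.88 J/cm².

3. I will read at once and repeatedly for several hours. With pyruvate, the gap may narrow within a quarter of an hour and reopen around an hour and a half. Since the dye accumulates signal, I need slopes for production rates.

4. For every buffer and time, I will calculate 100 × (exposed − sham)/sham. Raw fluorescence goes beside it, because baselines without pyruvate may be several times lower, exaggerating percentages.

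5. I will confirm that a nitric oxide scavenger suppresses the signal and check whether light alters dye without cells.

6. Then I can set direction and sample size from the matching buffer and vary dose through exposure time. Irradiance stays fixed, since gentler light can yield more per joule. I anticipate a plateau around 3 J/cm².

If shams are dim and the response is missing or negative, I will retry with pyruvate before adjusting the lamp.

The evidence extends to only one retinal line, wavelength and probe. My pilot outranks these expectations, and neither tells me what happens in complete medium or tissue.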